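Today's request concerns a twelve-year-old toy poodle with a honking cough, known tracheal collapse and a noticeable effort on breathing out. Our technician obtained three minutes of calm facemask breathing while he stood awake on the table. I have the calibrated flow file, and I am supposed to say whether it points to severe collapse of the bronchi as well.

If I glanced at the loop, saw no scoop and called him normal, I could miss severe disease. An affected dog may get most of the breath out quickly, probably with abdominal effort, and spend around three quarters of expiration on what little remains. A volume axis conceals that long finish, so my essential decision is to measure against time.

First, I will pick five to ten steady breaths. Each expiration ends only when sustained inspiration starts, since noise flickering across zero could chop off the tail. I must check the baseline too, because drift adds up over a long exhalation.

Second, I will plot flow against time and rule a line at 25% of peak expiratory flow. The interval from the downward crossing after the peak to the end of expiration, divided by total expiratory time, Te, is my low-flow fraction.

Third, I will plot the air still to be exhaled, V(t), against time and look for an exponential-looking decline. My area percentage is 100 × ∫V(t)dt / (tidal volume × Te), integrated over expiration. Even emptying would give 50%, and a front-loaded breath gives less.

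Fourth, I will divide peak expiratory by peak inspiratory flow. I expect severe collapse to raise this, typically above one, although classic obstruction would suggest a fall. It is only supporting evidence.

I will report his medians and flag a fraction over 0.14 or an area at or below 31%. Borderline or conflicting values send me back to the traces. The pattern must also repeat, without a mask leak or resting pause to account for it.

My conclusion will be provisional. The cutoffs lack independent validation, and their accuracy is unknown for milder disease, large breeds and separating collapse from other coughs. We should test them against blinded bronchoscopy in our own patients. I will attach the loop as a secondary plot, since bronchitis can scoop it, and note that normal numbers would not clear him.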